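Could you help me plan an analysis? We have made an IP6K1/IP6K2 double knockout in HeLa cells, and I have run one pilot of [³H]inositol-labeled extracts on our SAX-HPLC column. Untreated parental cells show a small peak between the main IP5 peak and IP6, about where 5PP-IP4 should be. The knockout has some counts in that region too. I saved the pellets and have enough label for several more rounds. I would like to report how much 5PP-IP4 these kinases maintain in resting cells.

What matters most is splitting that region into its two minor peaks. The earlier one is I(2,3,4,5,6)P5 or its inseparable enantiomer I(1,2,4,5,6)P5, and it can rise after IP6K loss. The later one contains 5PP-IP4 and apparently another species. Pooling the peaks masks the fall, while calling the entire later peak 5PP-IP4 overestimates it.

1. Confirm that IP6K3, IP7 and IP8 are undetectable in your knockout. Single knockouts retain IP7 and cannot substitute.
2. Label both lines side by side for about five days in inositol-free medium with dialyzed serum. Extract with cold 1 M perchloric acid, and count the lipids from the pellets.
3. Make two standards with recombinant IP6K1. Labeled I(1,3,4,5,6)P5 plus an ATP-regenerating system gives 5PP-IP4. Labeled IP6 plus ADP gives I(2,3,4,5,6)P5.
4. Collect fractions small enough to resolve those standards, and integrate each sample peak separately.
5. Divide each peak by its sample's lipid counts, then by the parental value from that experiment. Do at least three independent experiments.
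6. Call the knockout-to-parental ratio at the 5PP-IP4 position R. Report 1 − R as the IP6K-dependent share and the remnant as unidentified.

Expect a strong fall that stops above baseline, since most of this peak can depend on IP6Ks even at rest. If step 1 holds, the remnant alone does not imply surviving activity. The calculation assumes that the other species is unchanged, and it underestimates the share if that species rises.

To check the assignment, give cells 10 mM sodium fluoride for one hour and run extracts on a polyacrylamide gel. Parental cells should accumulate 5-IP7, IP8 and probable 5PP-IP4. The knockout should accumulate only the slower 1-IP7, which PPIP5Ks make. DIPP digestion could also test the remnant for a pyrophosphate.

The evidence for this pattern is limited to one cell line and one separation method, so rely on your own R.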